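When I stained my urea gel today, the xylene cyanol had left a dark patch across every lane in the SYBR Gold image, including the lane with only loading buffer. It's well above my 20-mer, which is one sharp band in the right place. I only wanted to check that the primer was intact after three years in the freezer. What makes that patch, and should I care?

That patch is the xylene cyanol itself, and you can ignore it. The dye absorbs some of the light that SYBR Gold emits and can quench nearby stain, so it casts a shadow against the faint background fluorescence of the gel. Its appearance in the lane with only loading buffer confirms that it has nothing to do with your DNA.

Your primer looks intact. Degradation would give a smear or ladder below the 20-mer, well away from the patch, and you have one sharp band in the right place. Three years in the freezer is routine for a DNA oligo, so go ahead and use it. There is no need to repeat the gel.

The shadow only matters when a band you care about runs with the dye, because that band can look weaker than it is. For those gels, load samples in formamide and EDTA without dye, and put the tracking dyes in a spare lane.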